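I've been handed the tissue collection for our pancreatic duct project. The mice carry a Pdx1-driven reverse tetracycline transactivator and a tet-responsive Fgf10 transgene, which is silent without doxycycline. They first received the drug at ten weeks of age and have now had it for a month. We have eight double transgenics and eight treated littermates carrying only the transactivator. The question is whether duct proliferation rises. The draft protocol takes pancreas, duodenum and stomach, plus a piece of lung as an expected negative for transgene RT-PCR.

A promoter's published map can miss faint embryonic activity, and a cargo that maintains progenitors may preserve the cells that have it. That is the likely reason Pdx1-driven FGF10 can malform the lung when it is made during development. Lung carries a little PDX1 around E12.5 and normally has none detectable by E14.5. If our mice had been induced in the womb, I would expect expression there and keep every lobe separately.

But their first dose came at ten weeks, and the transgene is silent without it. Their lungs passed through that early window with no extra FGF10 to hold those cells in place. The draft protocol can stand.

I'll fix pancreas for Ki67 and a duct marker, then compare the fraction of dividing duct cells between genotypes, with each mouse as one observation. I'll run transgene-specific RT-PCR on pancreas, duodenum, stomach and the single lung piece, including reactions without reverse transcriptase. The treated littermates provide both the proliferation baseline and RNA free of the Fgf10 transgene.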